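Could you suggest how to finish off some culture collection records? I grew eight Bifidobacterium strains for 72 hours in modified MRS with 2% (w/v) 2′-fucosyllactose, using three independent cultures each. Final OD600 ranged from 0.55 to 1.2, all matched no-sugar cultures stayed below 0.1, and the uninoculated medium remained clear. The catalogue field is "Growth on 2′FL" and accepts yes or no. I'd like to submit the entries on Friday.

You can submit with the data you have. Using 2% sugar becomes a concern when strains are graded by yield, because biomass can peak at a lower concentration and a good grower can look mediocre. Your catalogue asks only whether growth occurs, and a higher peak elsewhere would leave every answer unchanged, so you need no concentration series. Subtract the medium blank, compare each strain's replicates with its no-sugar control, and enter yes for all eight. Keep the medium, sugar concentration and incubation time in the supporting record.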